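When an incidental trait raises a score, groups rich in that trait can be credited with a property they lack. Disease genes, for instance, often look distinctively connected beside random genes. But they concentrate in biological functions with unusual network positions, and controls matched for function usually narrow the gap. The original comparison measures group composition as well as disease relevance.

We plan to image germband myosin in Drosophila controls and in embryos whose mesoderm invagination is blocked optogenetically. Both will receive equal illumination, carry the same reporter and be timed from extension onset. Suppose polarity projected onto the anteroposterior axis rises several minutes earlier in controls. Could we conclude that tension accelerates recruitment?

These groups also differ in an extra ingredient of the score, which can produce a lead by itself. Junction alignment stands where gene function stood. Invagination can bring myosin-rich junctions towards the dorsoventral axis sooner, so controls may appear to recruit faster when they merely turn earlier. Published results are mixed, and each system needs checking.

There is no need to assemble matched cells, since direction can be separated mathematically. Fit I(θ) = m + a·cos2θ + b·sin2θ to each cell's junction intensities, with θ the junction angle, and calculate A = √(a² + b²) before averaging. Compare A and dA/dt across embryos, and examine alignment separately. A faster rise in A would support faster recruitment. If the lead appears only after projection, attribute it to alignment, and give confidence intervals for the recruitment effect that remains possible.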